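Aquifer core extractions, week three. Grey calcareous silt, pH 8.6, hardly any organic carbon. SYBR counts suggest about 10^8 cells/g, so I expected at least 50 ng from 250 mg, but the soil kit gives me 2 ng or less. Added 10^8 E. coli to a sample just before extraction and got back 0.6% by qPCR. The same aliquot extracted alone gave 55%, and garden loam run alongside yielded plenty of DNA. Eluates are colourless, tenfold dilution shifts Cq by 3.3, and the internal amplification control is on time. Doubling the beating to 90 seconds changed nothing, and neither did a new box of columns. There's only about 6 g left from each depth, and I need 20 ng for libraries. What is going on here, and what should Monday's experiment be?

Your DNA is most likely adsorbing to the silt after lysis, helped by calcium bridging. Your controls argue against inhibition, poor lysis and bad columns. Separating the cells before lysis may recover more, despite leaving attached ones behind. This doesn't help in every sediment, so test it.

On Monday, use your most expendable depth for duplicate 250 mg preps, spiked with whole E. coli 15 minutes beforehand, and compare qPCR recovery:

1. Unchanged.
2. Cells only. Mix gently for 10 minutes in 1 mL of 0.12 M sodium phosphate (pH 8), spin at 500×g for 10 minutes and keep the supernatant. Repeat twice with 500 µL. Spin the pooled supernatants at 10,000×g for 30 minutes, all spins at 4 °C, and beat only that pellet.
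3. With 200 mM sodium phosphate (pH 8), added before the spike, to block binding sites.
4. As in 3, plus 50 mM EDTA to chelate calcium.

Include one prep with purified DNA added to the cleared lysate. Losing that implicates column binding, so try isopropanol precipitation with glycogen instead.

Run the best two unspiked with a blank and compare 16S yields and profiles, since native cells may detach less readily than spikes. Then pool two to four preps per depth. If nothing helps, try dissolving the carbonate with EDTA and recovering DNA from both liquid and pellet, or use a low input library kit.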